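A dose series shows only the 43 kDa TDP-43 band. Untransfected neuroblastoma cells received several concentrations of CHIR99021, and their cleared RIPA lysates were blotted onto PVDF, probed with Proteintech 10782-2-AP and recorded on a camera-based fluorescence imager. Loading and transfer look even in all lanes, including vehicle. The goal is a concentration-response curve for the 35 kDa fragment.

The usual first response is to lengthen the camera exposure. This also collects more background and may reveal nothing. Suspect the primary antibody: despite immunogen overlap, 10782-2-AP can detect intact TDP-43 and leave the basal fragment undetected. Without a vehicle signal, an inhibitor that removes more than half the fragment looks inactive.

1. Repeat the blot with Abcam ab57105, diluted 1:1,000, overnight at 4°C. Switch to a near-infrared anti-mouse secondary.
2. Take short and long exposures. Quantify each band where its raw pixels are unsaturated, making sure that glow from 43 kDa stays outside the fragment's box.
3. Inspect the vehicle lanes before fitting a curve. Their fragment must be bright enough to quantify after a reduction exceeding 50%.
4. Remove local background, then plot the fragment against dose, normalised once to loading control and once to full-length protein, with vehicle set to one.

This remedy may not work everywhere, as reports from different laboratories are mixed. Verify it by running one vehicle sample with both antibodies on your imager.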